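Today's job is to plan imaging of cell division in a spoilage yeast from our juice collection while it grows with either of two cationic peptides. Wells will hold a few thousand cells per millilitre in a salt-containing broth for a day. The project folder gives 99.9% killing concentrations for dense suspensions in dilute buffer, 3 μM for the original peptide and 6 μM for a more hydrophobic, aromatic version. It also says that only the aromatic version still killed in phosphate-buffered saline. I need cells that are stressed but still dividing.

The saline result is the most useful thing in that folder. It tells me that one allowance for broth will not fit both peptides, and that the weaker one in buffer may be the stronger in my wells.

For the aromatic version, sparse cells and a full day of exposure could offset whatever salt takes away. Even 6 μM might halt division, so scaling it up tenfold would probably ruin the experiment. The original may need tens of times its buffer value to halt growth.

I will centre my first attempts on 1.5 to 3 μM for the aromatic version and 24 to 45 μM for the original. Those ranges are borrowed from sparse Candida evidence, so I will test twofold dilutions from about 0.4 to 100 μM under my imaging conditions. Then I will take one quarter to one half of whichever concentration lowers each XTT signal by 90%. On imaging day, a parallel dilution plate and a membrane dye should confirm that growth is reduced but substantial and most cells are intact.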